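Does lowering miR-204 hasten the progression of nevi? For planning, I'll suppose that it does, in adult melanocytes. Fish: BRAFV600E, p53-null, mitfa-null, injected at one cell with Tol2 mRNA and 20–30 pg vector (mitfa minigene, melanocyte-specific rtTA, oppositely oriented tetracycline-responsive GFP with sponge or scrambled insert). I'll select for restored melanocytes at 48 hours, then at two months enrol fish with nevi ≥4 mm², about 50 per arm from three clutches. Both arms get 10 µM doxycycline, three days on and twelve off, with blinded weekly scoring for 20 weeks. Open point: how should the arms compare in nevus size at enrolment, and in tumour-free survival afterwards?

Nevus size should be similar in the two arms at enrolment. After doxycycline starts, the sponge arm should develop melanomas earlier and have shorter tumour-free survival.

Could promoter leak lower miR-204 in embryos and give the sponge arm a head start? Some basal transcription is possible, especially with varied Tol2 insertion sites. However, a sponge works by competition and must be abundant to sequester much miRNA, so a trickle of uninduced transcript should do little. Both arms are also selected for melanocyte rescue and enrolled at the same nevus threshold, which limits starting differences. Until induction they are effectively equivalent, with mosaicism adding scatter to each.

Doxycycline exposure, rtTA and GFP are shared, so later divergence can be attributed to the sponge. Scrambled fish will also develop tumours on this BRAFV600E, p53-null background, so the expected result is a Kaplan–Meier curve that falls sooner in the sponge arm. The size of the gap depends on how strongly the three-day pulses suppress miR-204. Compare the curves from first induction with a log-rank test stratified by clutch.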